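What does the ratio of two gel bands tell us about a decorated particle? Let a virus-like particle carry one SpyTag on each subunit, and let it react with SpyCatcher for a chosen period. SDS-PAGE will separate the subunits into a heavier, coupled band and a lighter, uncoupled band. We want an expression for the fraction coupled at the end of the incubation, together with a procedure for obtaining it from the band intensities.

Begin with T, the total amount of tagged subunit, and C, the amount coupled when the incubation ends. The desired efficiency is C/T. Densitometry estimates it as the conjugate signal divided by the combined coupled and uncoupled tagged-protein signals.

Next, let L be the amount that couples between boiling and loading. The isopeptide bond survives heating and produces the same shift whenever it forms. The upper band therefore contains C + L, and the lower contains T − C − L, giving:

Apparent efficiency = (C + L)/T = true efficiency + L/T.

The obvious reading assumes that boiling holds L at zero. Yet with original SpyCatcher and SpyTag norovirus-like particles, prolonged storage of denatured samples inflates apparent efficiency. The support for this is working experience at the bench rather than published measurement. For other particles or Spy variants, treat it as a possibility to check. Refolding of some SpyCatcher in SDS might explain it, but the algebra does not depend on the cause.

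One lane cannot separate C from L, and there is no established relation for predicting L from storage time and temperature. We can, however, expose it by making a sample in which C is zero.

1. Boil each partner separately in SDS sample buffer, then mix them at normal gel-sample concentrations. Any conjugate here belongs to L.
2. Boil a real reaction alongside, and split both samples.
3. Run one aliquot of each immediately, and the other after the longest planned storage at the usual temperature.
4. Calculate the band ratio for each. Because C is the same in both reaction aliquots, a rise reflects late coupling.

Storage is acceptable when the control remains conjugate-free and the reaction aliquots agree. The most direct solution is to remove the interval over which L accumulates. Prepare the gel beforehand, load immediately after heating, and report that lane's ratio as the efficiency.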